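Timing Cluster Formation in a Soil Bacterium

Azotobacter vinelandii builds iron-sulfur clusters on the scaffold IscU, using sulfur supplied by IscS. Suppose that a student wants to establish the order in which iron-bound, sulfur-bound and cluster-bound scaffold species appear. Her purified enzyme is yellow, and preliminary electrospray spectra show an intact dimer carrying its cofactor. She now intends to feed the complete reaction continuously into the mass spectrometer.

The telling detail is that the spray solution must also serve as the reaction medium. An intact dimer with bound pyridoxal phosphate does not prove that the enzyme turns over. Ammonium acetate, the customary electrospray buffer, preserves those features while inhibiting bacterial IscS-driven assembly, for reasons that remain unproven.

The appropriate starting medium is deoxygenated 200 mM ammonium formate, pH 8.0. Under anaerobic conditions, 0.2 µM IscS is added to 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT.

Because formate is itself partly inhibitory, and the penalty may vary between species, an optical benchmark precedes any spraying. The student monitors this mixture at 456 nm beside an equivalent one in 50 mM Tris, 150 mM NaCl, pH 8.0. She calculates ε = A/(IscU concentration × path length) and estimates inhibition from the ratio of initial slopes.

She can interpret the succession of mass peaks once cluster growth in the spectra agrees with the formate trace. The resulting timings should not be presented as physiological.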